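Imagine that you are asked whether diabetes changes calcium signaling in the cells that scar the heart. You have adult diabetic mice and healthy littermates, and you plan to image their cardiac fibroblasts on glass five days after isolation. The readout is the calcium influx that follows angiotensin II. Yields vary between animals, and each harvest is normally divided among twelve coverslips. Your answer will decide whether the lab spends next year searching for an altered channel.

Before you can attribute anything to diabetes, you have to control how closely those cells sit together. Thinly plated cardiac fibroblasts drift toward a myofibroblast state within about five days. Their store release weakens, and entry can become unmeasurable. Divide every harvest by twelve, and a low yield can look like a channel defect. If both groups are sparse, you may miss a real difference.

So give every animal the same local density, above about 300 cells per square millimeter. Start each heart's non-myocyte fraction in its own 25 cm² flask with 10% serum, and refresh the medium at two hours. At 24 hours, give about three minutes of trypsin, wash, count, and adjust to 1,000 cells per microliter.

Now comes the part to underline. Pipette ten microliters onto the center of a dry coverslip and leave it as a bead, six millimeters across at most. Its footprint is πd²/4, so five millimeters gives you about twenty square millimeters, with 500 cells on each. Let them attach for one to two hours in a humid incubator, without drying, before easing in one to two milliliters of medium.

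At least 24 hours ahead of imaging, exchange serum for 0.01% bovine serum albumin. Count nuclei per area in both groups, because equal seeding does not guarantee equal growth, and stain sister coverslips for α-smooth muscle actin. Record at the same culture age, using small regions inside cells away from the patch's edge.

Your healthy controls should give a short peak with 100 nanomolar angiotensin II in calcium-free solution, then a lower plateau in two millimolar calcium. If they don't, revisit density and staining, and try a range of densities, since 300 is only thinly supported. Once controls work and densities match, a remaining difference is worth pursuing.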